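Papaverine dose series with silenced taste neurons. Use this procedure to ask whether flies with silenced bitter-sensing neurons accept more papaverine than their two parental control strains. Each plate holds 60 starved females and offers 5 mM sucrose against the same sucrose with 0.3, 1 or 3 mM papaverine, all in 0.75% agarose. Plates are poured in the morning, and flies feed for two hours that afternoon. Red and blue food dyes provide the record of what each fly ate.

1. **Color every papaverine food red with 0.5 mg/mL sulforhodamine B, and color the plain food blue with 0.25 mg/mL indigo carmine.** Never reverse this for any dose or genotype. Indigo carmine loses visibility over time in papaverine food, so the reverse pairing can turn papaverine feeders into apparent nonfeeders and mixed feeders into apparent avoiders. Silenced flies that accept the drug could then seem to reject it. The customary average over swapped dyes would still carry half of that error.

2. Place the red food on the left in half the plates and on the right in the others. This balances position effects.

3. Give each genotype additional plates of red and blue sucrose without drug. These reveal any dye preference, which the test plates cannot cancel. Plot this baseline beside the dose series.

4. Set aside samples of each dye in food with and without 3 mM papaverine. Inspect them at pouring and when afternoon feeding ends. The fading is known only from qualitative observation, so do not assume that a lower dose or fresher plate escapes it.

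5. Dissect a few flies given each dyed food on its own to verify that meals show in the gut. Read weak color alongside the samples from step 4, since flies may simply have eaten little.

6. Count red, blue, purple and uncolored flies. Report the colored fraction separately from preference, and accept only plates at 50% or above, because an index from few feeders is unreliable.

7. Compute (red − blue)/(red + blue + purple) for each accepted plate, and compare genotypes at each dose. More negative values indicate stronger avoidance.

8. Repeat any plate accidentally made with blue papaverine. Its avoidance is probably overstated, its participation is only a minimum, and no correction factor exists to recover the hidden meals.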